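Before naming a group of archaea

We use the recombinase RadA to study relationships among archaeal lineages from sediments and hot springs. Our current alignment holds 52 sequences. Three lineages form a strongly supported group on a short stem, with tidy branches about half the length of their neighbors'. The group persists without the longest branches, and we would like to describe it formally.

The telling detail is that every member has a shorter branch than its neighbors. Such sequences can be left together by ancestral similarity while their faster relatives attract each other, even after the worst are removed.

1. Score unique substitutions per sequence at columns conserved in all but one or two taxa. This measures divergence without assuming our topology.
2. Create 100 random sequences with the alignment's length and average composition. Analyze each separately by parsimony with 20 random addition orders, logging attachments to tips and stems. Frequent attachment signals divergence.
3. Exclude anything collecting 5% or more and rerun, usually for four rounds, because each removal uncovers the next fastest tier. The cutoff is only a heuristic, so rely on ranks once few taxa remain.
4. Rescore using each surviving lineage's slowest representative, because near relatives obscure one another's changes.
5. Set the rankings beside the tree. If our three lineages are always the slowest, withhold the name until other genes or shared indels agree. The group is then indistinguishable from artifact, though it has not been refuted.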